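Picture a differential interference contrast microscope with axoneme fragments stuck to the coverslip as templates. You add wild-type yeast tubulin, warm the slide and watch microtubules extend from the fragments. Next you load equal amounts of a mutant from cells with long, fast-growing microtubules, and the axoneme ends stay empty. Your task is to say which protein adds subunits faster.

You might call the mutant inactive, but tubulin that assembles too readily can be used up in solution, whichever template you offer. So dilute it first, pure, going far below where wild type stops growing. If it grows only down there, plot speed against concentration for both proteins and compare fitted slopes. If it grows nowhere, combine it equally with wild type and compare that blend with wild type at identical totals. Pick totals at which the wild-type share cannot grow by itself, and test this. Blending rests on slender evidence, and tells you only about the blend.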